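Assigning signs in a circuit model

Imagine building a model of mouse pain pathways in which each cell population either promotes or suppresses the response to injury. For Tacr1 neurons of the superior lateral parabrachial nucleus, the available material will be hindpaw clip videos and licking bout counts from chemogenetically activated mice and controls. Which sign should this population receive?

Bout counts would wrongly mark it as suppressive. They decrease under activation, but also under silencing. Shaking separates the two, nearly doubling in the first case and almost disappearing in the second.

Before assigning a sign, rescore the videos blind for shaking time and for licking in the minutes after clip removal, which activation prolongs. Repeat any test whose footage stops at removal. Greater pain and changed defensive tactics both remain possible explanations, so label the model's output as behavioral response. If either measure rises, enter the population as promoting that response.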